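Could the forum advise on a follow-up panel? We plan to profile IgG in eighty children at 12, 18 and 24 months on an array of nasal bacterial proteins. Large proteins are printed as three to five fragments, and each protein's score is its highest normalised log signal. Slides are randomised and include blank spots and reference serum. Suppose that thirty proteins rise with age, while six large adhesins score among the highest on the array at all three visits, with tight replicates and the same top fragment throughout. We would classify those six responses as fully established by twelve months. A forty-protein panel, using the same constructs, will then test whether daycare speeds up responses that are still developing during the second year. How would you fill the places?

Take one child's serum and follow it across an adhesin. Antibodies to different regions bind three to five separate fragments, so the scanner records several responses. Then the scoring keeps the brightest and discards the rest. If one region attracts a strong response by twelve months, it sets the score at every visit. Another fragment could climb tenfold beneath it without moving that score at all.

Does having the same top fragment throughout reassure us? It rules out switching between winners, but it also means that the whole trajectory describes just one fragment. Tight replicates show that we measured that fragment precisely. Neither observation tells us whether the response is spreading to other regions, which repeated colonisation can cause, and which daycare might well accelerate.

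Could the high scores be technical instead? Randomised slides and reference serum make a batch effect unlikely, and blanks should expose general background. Saturation of the top spot remains possible, but it would be another reason why a flat maximum cannot establish a finished response, and the dimmer fragments would still be the place to look.

Now carry the classification forward. The six adhesins get dropped, or kept as supposedly stable controls, and the daycare study never examines their developing regions. Even including them as candidates would achieve little if the same constructs were scored by the same maximum.

Fortunately, the discarded information is already in the array files. Before fixing the panel, I would plot each adhesin fragment against age within children. If the lesser fragments rise consistently, that protein is still developing. If all are flat, there is little reason to spend a place on it. I am sure the maximum cannot distinguish those cases, although I cannot say how many of the six conceal a rise.

My allocation would be the thirty rising proteins, six places reserved for the adhesins, and four stable proteins for comparison. Each adhesin with a rising fragment keeps its place and is scored by fragment in the daycare analysis, while any freed place goes to the next best candidate.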